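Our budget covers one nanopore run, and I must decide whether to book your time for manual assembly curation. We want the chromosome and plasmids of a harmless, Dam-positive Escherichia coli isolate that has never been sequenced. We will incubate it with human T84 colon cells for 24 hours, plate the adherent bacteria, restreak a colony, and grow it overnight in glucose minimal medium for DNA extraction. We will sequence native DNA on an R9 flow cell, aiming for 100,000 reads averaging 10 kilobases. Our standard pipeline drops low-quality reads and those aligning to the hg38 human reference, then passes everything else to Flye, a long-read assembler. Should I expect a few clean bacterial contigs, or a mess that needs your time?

Contact with T84 cells raises the possibility of human DNA reaching the assembler, because an hg38 filter can miss reads from repeats or other regions that the reference represents poorly. However, the sequenced material is several steps removed from that contact. Human cells do not multiply on bacterial plates or in glucose minimal medium, and picking a colony, restreaking and growing overnight dilute any residual DNA while the bacteria multiply into the billions. Essentially no human material should remain for the filter to miss. The same steps make the culture effectively clonal.

The filter could conversely discard genuine bacterial reads, but E. coli and humans share very little closely matching nucleotide sequence. Any losses should be sparse, and there is ample depth to absorb them. The target of 100,000 reads at 10 kilobases gives one gigabase, or about 200-fold coverage of a five-megabase genome. Even half that yield would be plenty.

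Native DNA from this isolate carries Dam methylation, which shifts the pore current relative to unmodified DNA and can cause systematic R9 basecalling errors. Dam sites occur roughly once every 256 bases, so even an error at every site would add only about 0.4% to a raw error rate of several percent. Flye tolerates that easily. It bears on the accuracy of individual bases, but should not break overlaps thousands of bases long.

An unsequenced isolate also has unknown repeats. The usual ones in E. coli are insertion sequences of one to two kilobases and seven ribosomal RNA operons of about five kilobases, which these reads will span many times. Related prophages can be longer, but the upper tail of the read lengths should bridge most of their shared stretches at this depth.

A few clean bacterial contigs are very likely, most probably one circular chromosome with separate contigs for plasmids. Nothing in this workflow predicts a mess, so proceed with the run and the standard pipeline without booking manual curation.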